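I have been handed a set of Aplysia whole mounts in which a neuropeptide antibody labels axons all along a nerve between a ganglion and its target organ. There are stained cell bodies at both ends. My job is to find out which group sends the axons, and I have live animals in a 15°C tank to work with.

I can tie the nerve in an anesthetized animal, tightly enough to interrupt its axons, and leave the opposite nerve alone. My instinct is to fix tomorrow, since fast transport ought to pile peptide against the knot. But that pileup may never appear. The useful signal is fading in axons separated from their cell bodies, probably through degeneration, and transport speed cannot tell me how long that takes. I should expect nothing after one day and an unreliable picture after two.

So I will let the animals recover and fix at 72 hours. After staining, I will compare each segment with the untied nerve, because a difference across the knot could be either loss or gain. A faded ganglion side means mostly peripheral cell bodies, while a faded organ side would mean central ones. No change settles nothing.

This timing has thin support, from one peptide in the esophageal nerve, so I will add a later time point if I can spare animals. Then I will confirm the source with biocytin backfills and peptide staining.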